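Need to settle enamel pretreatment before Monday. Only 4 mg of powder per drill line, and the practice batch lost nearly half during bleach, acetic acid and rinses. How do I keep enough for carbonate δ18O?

Skip the bleach, since enamel has little organic matter, and shorten the acid step. Use 0.4 mL of 0.1 M acetic acid for 10 to 15 minutes, rinse three times with ultrapure water, and freeze-dry.

Much of the loss is probably fine powder leaving with the rinses. Stay in one preweighed microcentrifuge tube, spin at about 10,000 g for five minutes, and pipette off the liquid, leaving a little above the pellet.

Try it on spare enamel before Monday, and confirm the lab's minimum, commonly 0.5 to 2 mg depending on the instrument. If recovery is still poor, untreated powder is defensible for well-preserved enamel, provided a few treated and untreated pairs agree. Whichever you choose, treat every line identically, because pretreatment can shift δ18O.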